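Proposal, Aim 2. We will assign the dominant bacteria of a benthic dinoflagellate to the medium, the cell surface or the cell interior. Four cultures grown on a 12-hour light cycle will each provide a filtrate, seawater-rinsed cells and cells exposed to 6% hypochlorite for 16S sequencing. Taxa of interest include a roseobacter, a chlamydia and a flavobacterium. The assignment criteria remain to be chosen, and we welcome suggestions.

Review. None of these samples isolates the surface. That category would have to be obtained by subtraction, and a category defined by what goes missing collects every kind of loss, including unintended destruction in the compartment that was meant to be protected. It can also swallow an organism that divides its life between compartments.

Subtracting bleached from rinsed cells would thus tend to overfill your surface list. The chlamydia is most at risk, since its group replicates only within host cells. Such a symbiont can be present inside dinoflagellates and still decline from roughly a third of reads to under 5% on bleaching. This may reflect a numerous extracellular stage or damage to internal DNA, though neither has been shown to be the cause.

I suggest that sequencing assign only two categories, loosely and closely associated, from the comparison of filtrate with rinsed cells. For any close associate that bleach depletes, state both percentages and mark the location as unresolved, avoiding "predominantly external". The chlamydia's ancestry favours internal replication but does not identify its host, so add 18S sequencing to check for other eukaryotes. Reserve "surface" and "interior" for taxa located by specific FISH probes, with antisense controls, in orthogonal views of confocal stacks.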